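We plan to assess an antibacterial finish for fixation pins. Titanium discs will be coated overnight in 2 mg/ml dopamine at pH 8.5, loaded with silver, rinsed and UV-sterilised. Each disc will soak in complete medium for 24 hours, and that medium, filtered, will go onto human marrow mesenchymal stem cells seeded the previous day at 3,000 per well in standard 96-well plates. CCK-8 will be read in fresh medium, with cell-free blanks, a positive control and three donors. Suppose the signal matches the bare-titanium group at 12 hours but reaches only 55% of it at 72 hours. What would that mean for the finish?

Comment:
We should first ask whether the dye could produce that pattern on its own. Polydopamine fragments are dark and can reduce tetrazolium, and silver particles can absorb light. However, the cells never touch the discs, the extract is filtered, and we read in fresh medium against blanks. Carryover should be small, and it would hardly explain a deficit that appears only later. Crowding is no better an explanation. At roughly 9,000 cells per square centimetre, our controls have room to grow, and nearing confluence by 72 hours would tend to narrow the gap.

The agreement at 12 hours offers limited comfort. Marrow stem cells commonly take a day and a half or more to double, so even complete arrest would barely show by then. Over the next 60 hours, 55% represents a little under one lost doubling. Slowed division, gradual death or lower reducing activity per cell could each give that result, so we could not say that 45% had died. It would still fall well below the customary 70% threshold for an extract test.

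What the extract contains matters more for our next step. Silver is the obvious suspect, but polydopamine formed overnight is not a clean, inert polymer. It holds unreacted dopamine and loosely bound oligomers that can survive rinsing, leach during a 24-hour soak and pass through a filter. These oxidise in medium to quinones and peroxide, which can also hold cells back. Bare titanium lacks both components, so our comparison cannot separate them, and lowering the silver might not cure the problem.

If the three donors agree, we would read this with good confidence as real, delayed inhibition by something the finish releases, most probably silver. It would signal a risk to bone healing around the pin without proving one, since tissue clears substances that a static well retains. Before reformulating, we would repeat with polydopamine-only discs to locate the cause, and count live and dead cells at both times to distinguish arrest from killing.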